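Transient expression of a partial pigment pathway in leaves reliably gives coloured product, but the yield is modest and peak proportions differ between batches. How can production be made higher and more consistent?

The likeliest limit is that the host supplies the missing steps, and its enzymes and substrates vary between batches. I would work in this order:

1. Complete the pathway, ideally on one construct so every transformed cell gets everything. For betalains, RUBY includes the glucosyltransferase and gives mainly betanin. Without that enzyme, Nicotiana benthamiana may instead make the isomer gomphrenin I, with matching mass and similar absorbance, so check retention times against both standards.
2. Add P19 to suppress silencing, and compare Agrobacterium at OD600 0.2 and 0.5.
3. If feeding precursor raises yield, add an upstream enzyme, such as feedback-insensitive arogenate dehydrogenase for tyrosine.
4. Use matching leaves on four- to five-week-old plants, and fix the harvest time after sampling days three to seven.
5. Extract cold and analyse promptly, since degradation also changes peak proportions.

Compare constructs on opposite halves of leaves across six plants. If variation remains unacceptable, move to stable lines.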